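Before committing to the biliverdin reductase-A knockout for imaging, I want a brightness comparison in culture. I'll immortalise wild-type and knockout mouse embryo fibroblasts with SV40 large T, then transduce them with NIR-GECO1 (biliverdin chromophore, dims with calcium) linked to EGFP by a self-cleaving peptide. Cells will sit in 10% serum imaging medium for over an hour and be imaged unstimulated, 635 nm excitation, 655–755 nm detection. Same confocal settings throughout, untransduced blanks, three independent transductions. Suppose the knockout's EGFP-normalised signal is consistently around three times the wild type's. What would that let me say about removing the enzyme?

I first wonder whether resting calcium could explain the gap, since calcium dims this indicator. It is mostly in its bright state at a typical 50–100 nM, so lowering calcium further in the knockout would gain only tens of percent, roughly. A threefold gap would need wild-type cells to sit at many hundreds of nanomolar or more, which is implausible in healthy, unstimulated fibroblasts. An hour's settling also lets transients from the medium change subside.

Serum supplies some biliverdin and haem, but both lines receive the same, and the blanks remove cellular background. EGFP corrects for transduction and expression, the peptide should separate the proteins similarly in both lines, and red excitation does not excite EGFP. Large T and the establishment of separate lines could alter haem metabolism, but a chance threefold shift is much less likely than the direct effect of losing the enzyme that consumes biliverdin.

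I would conclude that removing biliverdin reductase-A makes NIR-GECO1 about three times brighter per unit of expression in these fibroblasts under these conditions, most likely because more of it acquires chromophore. Re-expressing the enzyme would confirm the attribution. The result supports going ahead with the knockout, although the gain in other tissues and the size of calcium responses would need their own measurements.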